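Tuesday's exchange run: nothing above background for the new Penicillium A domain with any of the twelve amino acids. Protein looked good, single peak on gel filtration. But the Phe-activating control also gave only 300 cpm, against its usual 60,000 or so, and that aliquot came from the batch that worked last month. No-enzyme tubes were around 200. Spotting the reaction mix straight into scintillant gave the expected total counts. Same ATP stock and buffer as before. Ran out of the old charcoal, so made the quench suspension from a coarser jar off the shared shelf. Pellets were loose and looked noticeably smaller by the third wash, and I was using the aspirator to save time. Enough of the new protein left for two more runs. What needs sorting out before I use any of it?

Sort out the charcoal step first. With the control dead too, Tuesday says nothing about your new domain. The shrinking pellets suggest you aspirated the charcoal, and the labelled ATP with it, and the coarser grade may also bind less. Normal total counts only show that the label went in.

Get fine activated charcoal powder matching the old grade and remake the quench, typically 1.6% charcoal, 0.1 M pyrophosphate and 3.5% perchloric acid. Keep it mixing while dispensing. Spin at full speed for five minutes and remove washes by pipette, leaving a little liquid behind. If pellets stay loose, collect them on glass fibre filters.

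Then run only the Phe control, with and without enzyme, comparing both charcoals and pipetting every wash. Counts near 60,000 over your usual background mean you're ready. If both fail, check binding by confirming that the charcoal removes ATP's absorbance at 260 nm from solution. If it does, try another control aliquot with fresh ATP, magnesium and pyrophosphate.

Keep the new protein frozen until the control recovers, then repeat the twelve amino acids with the control alongside.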